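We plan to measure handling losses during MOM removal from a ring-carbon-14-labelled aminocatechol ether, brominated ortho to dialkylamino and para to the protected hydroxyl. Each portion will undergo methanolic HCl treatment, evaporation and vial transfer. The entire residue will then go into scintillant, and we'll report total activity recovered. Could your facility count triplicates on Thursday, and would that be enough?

Your acid step could transform more than its target, which distorts results whenever an answer depends on molecular identity. Histones precipitated with acetone from basic buffer, for example, acquire spurious variants, probably from solvent by-products. On your ring, HCl can remove bromine or exchange it for chlorine, so anyone needing the pure bromophenol should generate HBr from acetyl bromide in methanol and isolate the hydrobromide.

You, however, are counting ring carbon. Bromide, chloride and debrominated arene all retain the label and remain in the residue as salts, so their proportions cannot change the total. Keep the HCl. Send three processed portions, three equal untreated portions and a blank on Thursday. That will give a first estimate of recovery and scatter, which we'll calculate from the usual quench-corrected counts.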